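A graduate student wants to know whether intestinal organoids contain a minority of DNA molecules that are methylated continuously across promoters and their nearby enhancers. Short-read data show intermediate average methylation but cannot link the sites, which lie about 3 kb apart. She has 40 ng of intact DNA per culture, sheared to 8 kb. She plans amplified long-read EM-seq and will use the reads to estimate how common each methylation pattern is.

**1. She should denature in about 67% formamide at 80 °C before deamination. Why does this matter most for her estimate?**

Pattern frequencies are only as precise as the number of original molecules sampled allows. With the customary 20% formamide at 85 °C, long fragments give less library and tend to give more duplicates. Heat-induced breaks are the likely reason, since one break anywhere between the adapters removes a strand from the amplifiable pool. An uncommon pattern can then vanish altogether, and neither additional cycles nor deeper sequencing brings it back. Each added percentage point of formamide reduces the melting temperature by around 0.6 °C, so she can lower the heat and still separate the strands.

**2. What should she do at the bench?**

Following adapter ligation, TET2/BGT protection and bead cleanup, she elutes in 6.6 µL, or concentrates her whole eluate to that volume. She adds 13.4 µL formamide, incubates the 20 µL mixture at 80 °C for 10 minutes, and immediately puts it on ice. She then adds the APOBEC reagents directly for a 100 µL deamination. The enzyme copes with 13.4% formamide, so nothing needs removing first. Afterward she purifies the DNA, amplifies it with a uracil-tolerant, long-range enzyme such as KOD One, and clears short products with 0.82–0.9 volumes of ProNex beads.

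**3. What must she verify before reporting frequencies?**

She should remove duplicates and confirm that enough distinct molecules span each promoter and enhancer. Failed deamination could mimic continuous methylation, so she must inspect an unmethylated spike-in or non-CpG cytosines and compare her averages with the short-read values. Support for the complexity benefit is still slim. She can test it by dividing one extract between the two denaturations, holding PCR cycles constant, and comparing duplicate rates and CpG coverage from equal amounts of sequence.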